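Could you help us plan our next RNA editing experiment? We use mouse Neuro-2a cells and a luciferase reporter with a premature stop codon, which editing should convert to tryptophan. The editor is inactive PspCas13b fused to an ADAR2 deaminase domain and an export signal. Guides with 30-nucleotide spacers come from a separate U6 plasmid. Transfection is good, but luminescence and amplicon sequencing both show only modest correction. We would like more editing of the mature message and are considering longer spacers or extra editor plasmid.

I would change the guide's promoter first. Your editor is sent to the cytoplasm, while most U6-made guide stays behind in the nucleus, so additional editor may simply go unloaded. A modified U1 cassette produces a capped guide that the cell exports.

Assemble it in this order:

1. Begin with the human U1 snRNA promoter, about 400 bp long.
2. Put adenosine at the transcription start. Guanosine works less well, and a pyrimidine makes initiation imprecise.
3. Insert your current spacer and then the direct repeat in place of the entire snRNA. Keep no stem-loop 4 and no Sm site, as the latter is a signal for return to the nucleus. Stay at 30 nucleotides, because 50-nucleotide spacers tend to do worse in this cassette.
4. Preserve the approximately ten native nucleotides downstream of the snRNA.
5. Close with the U1 3′ box. It directs end processing, so you need neither a polymerase III terminator nor a polyadenylation signal.

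Use your present editor, making sure it has no nuclear localisation signal. The guides will usually carry three extra templated nucleotides at the 3′ end, sometimes with added uridines, and these seem harmless.

Next, transfect four groups with equal amounts of editor and reporter: targeting and non-targeting guides under U1, and the same pair under U6. Measure luminescence and the edited fraction, judging each targeting guide against its own control.

For a reporter in human cells, something like threefold more editing is a reasonable hope. The evidence is confined to transient transfection of human lines, so let this four-group experiment decide whether the benefit carries over to Neuro-2a.

If the gain is small, use RNA FISH to see whether the guide reaches the cytoplasm. Include the editor in those wells. Free U1 guides seem to be unstable, and weak staining without protein would not show that your construct had failed.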